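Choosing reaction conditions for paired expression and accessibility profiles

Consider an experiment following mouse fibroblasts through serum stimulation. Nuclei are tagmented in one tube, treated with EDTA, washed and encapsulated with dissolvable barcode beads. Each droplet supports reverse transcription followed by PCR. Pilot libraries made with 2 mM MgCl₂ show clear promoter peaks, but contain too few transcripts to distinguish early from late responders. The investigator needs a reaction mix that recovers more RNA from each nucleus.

Both libraries share one reaction, so optimizing for RNA alone is misleading. More magnesium or longer reverse transcription increases RNA yield but reduces the ATAC fraction of reads in peaks (FRiP). Some Tn5 apparently survives the stop and washes, regains activity and cuts DNA freed by lysis. Leftover adapters may also act as primers. The essential measure is to suppress both within the droplet. All concentrations below are final.

1. Prepare a background of 25 mM Tris pH 8.3, 30 mM NaCl, 0.2% IGEPAL CA-630, 8 mM DTT, 1.75% PEG8000, 1 M betaine, 0.5 mM dNTPs, 3.5 mM extra dCTP and 1 µM template-switching oligonucleotide, with enzymes, primers and RNase inhibitor.
2. Before encapsulation, include 4 mM MgCl₂, 1 µM decoy duplex that the primers cannot amplify, and 0.5 µM oligonucleotide complementary to the Tn5 adapter. The latter must be 3′-blocked to prevent extension.
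3. Reverse-transcribe at 42°C for 90 minutes, and fill the Tn5 gaps before the first denaturation.
4. Validate with five portions of one preparation: 2 mM magnesium, 4 mM alone, and 4 mM with decoy, blocker or both. At matched depth, seek FRiP close to the first portion and RNA UMIs per nucleus close to the second.
5. Count and discard cross-modality reads using the constant sequence after the barcode. Roughly half a percent is attainable, with under 0.1% of ATAC fragments spanning splice junctions. Neither figure detects genomic background, so neither replaces FRiP.

Either additive may suffice alone. The pair is at least as good, although synergy is unproven and the mechanism is largely inferred. Retitrate when the Tn5 load or primer design changes, confirming that the blocker permits barcoding. Revisit magnesium whenever the nucleotides change, because they bind it. A workflow that completely removes Tn5 and free adapters beforehand may need neither additive.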